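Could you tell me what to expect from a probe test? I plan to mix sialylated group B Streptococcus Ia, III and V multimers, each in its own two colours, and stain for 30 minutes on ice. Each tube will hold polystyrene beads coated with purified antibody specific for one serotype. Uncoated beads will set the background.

Reply: You are letting a label declare what it has landed on, which misleads when something else in the sample can also earn it. In mouse colon, for example, the standard marker rule for dendritic cells also admits unusual macrophages. Your probes likewise stain some irrelevant human B cells, probably through Siglecs, which are receptors for sialic acid.

That route requires the receptors to be present, however, and your tubes contain only plastic and purified antibody. Sound probes should give each bead preparation its matching two colours, with the others at background. Stain as planned, and treat a mismatch as a reagent or compensation problem.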